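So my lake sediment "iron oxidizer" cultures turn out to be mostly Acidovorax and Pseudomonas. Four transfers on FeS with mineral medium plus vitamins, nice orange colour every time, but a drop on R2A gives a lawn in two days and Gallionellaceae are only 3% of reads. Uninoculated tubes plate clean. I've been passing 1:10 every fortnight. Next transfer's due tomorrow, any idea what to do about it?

I'd replace tomorrow's 1:10 transfer with a dilution to extinction. Most likely, heterotrophs are living on trace organics, and large, late transfers favour them because the iron oxidizers peak within days and then decline. The orange colour tells you little, since FeS tubes rust without cells, and your clean blanks suggest the heterotrophs came with the sediment.

Take material from the sharpest band or youngest flocs, disperse it well, and make tenfold dilutions to 10⁻⁸, ideally with three tubes each. Include blanks and keep the parent in the fridge. At 3%, Gallionellaceae will probably dilute out before the heterotrophs, so also run a series from your earliest culture or fresh orange sediment surface, which may be a better starting point.

Cut the carbon supply at the same time. Use well rinsed, preferably baked glassware and fresh ultrapure water, reduce the vitamins tenfold, and check your stocks for ethanol or citrate. If you use agar or agarose, run liquid overlays alongside, since gels bring in organics. In liquid, cells can sink with their oxides onto the nearly anoxic FeS, so set the plug at a slant on a plain agarose base, leaving an FeS-free shelf for them to land on. Leave out any nitrate, which lets both Acidovorax and Pseudomonas grow in the anoxic zone.

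Inspect from day 3 and transfer at about days 4 to 7, giving the highest dilutions longer. Choose the most dilute tube with plenty of cells on the oxides by fluorescent staining and few colonies on R2A, where Gallionellaceae won't grow. Confirm by qPCR or sequencing, and expect about three rounds. Inoculate some tubes without FeS too, because similar cell counts there would mean that organics are supporting most of the growth.

If the proportion hasn't risen after two rounds, restart from fresh iron floc and dilute it straight away.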